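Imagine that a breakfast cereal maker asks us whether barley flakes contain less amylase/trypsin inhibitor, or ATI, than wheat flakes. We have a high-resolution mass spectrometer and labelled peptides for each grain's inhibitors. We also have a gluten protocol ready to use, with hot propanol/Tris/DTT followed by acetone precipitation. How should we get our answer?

Every signal we record comes from protein that made it through extraction, cleanup and digestion. Peptide standards cannot tell us about protein lost before they were added.

That matters because some wheat flours show lower ATI totals with our gluten protocol than with gentle ammonium bicarbonate, however rich in protein the propanol extract is. Inhibitors 0.19, 0.53 and WASI suffer most. Yet propanol/DTT is said to work well for the barley relative of 0.19 and 0.53. Our choice of solvent might therefore tilt the comparison between grains.

Flakes are also processed, and laboratories don't all agree even about flour. So we grind both products and test both preparations in triplicate. For the gentle one, take 50 mg and extract twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for half an hour at 22°C. Spin, pool and vacuum-dry. Correct for aliquots and compare each inhibitor per gram.

If one preparation does as well or better for both products, we adopt it. If the grains favour different ones, we run both and give the manufacturer both comparisons.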